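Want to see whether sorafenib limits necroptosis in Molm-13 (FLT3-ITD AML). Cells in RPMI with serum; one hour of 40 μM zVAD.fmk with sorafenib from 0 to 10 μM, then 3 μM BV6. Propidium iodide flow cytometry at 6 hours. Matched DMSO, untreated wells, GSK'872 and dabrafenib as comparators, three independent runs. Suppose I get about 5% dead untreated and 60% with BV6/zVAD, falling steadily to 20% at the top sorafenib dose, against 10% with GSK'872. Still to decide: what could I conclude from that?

BV6/zVAD adds 55 points of death over baseline. GSK'872 removes 50 of them, so death under caspase blockade is largely RIPK3-dependent, as expected for necroptosis. Top-dose sorafenib removes 40, or about 73% of the induced death.

Molm-13 depends on FLT3-ITD, so could sorafenib's own toxicity distort this? That killing is mainly apoptotic and generally takes a day or so to show as substantial PI uptake. Exposure here is only about seven hours, with zVAD present. Any extra death would also raise the PI-positive fraction, so it could only make protection look smaller. The curve falls steadily, with no upturn at high doses, so toxicity does not change the reading.

The readout does not identify sorafenib's target. Inhibition of RIPK1 or RIPK3 is plausible, and similar rescue by dabrafenib, which inhibits RIPK3, would be compatible with that.

Provided the three runs agree, I can conclude that sorafenib dose-dependently limits BV6/zVAD-induced necroptosis in Molm-13 at six hours, preventing roughly three quarters of it at 10 μM, somewhat less than GSK'872.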